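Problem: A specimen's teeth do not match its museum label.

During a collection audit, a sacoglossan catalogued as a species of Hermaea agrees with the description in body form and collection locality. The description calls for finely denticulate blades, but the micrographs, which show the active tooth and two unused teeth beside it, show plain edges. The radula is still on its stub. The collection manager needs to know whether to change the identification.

**Possible cause.** The three teeth may not represent the radula. In Elysia, smooth and denticulate teeth can occur together without following tooth age, and denticles can be present far down the descending limb when the active tooth lacks them. Skipping that limb as worn discards evidence. Little is known about how widely this occurs, so test it directly in your specimen.

**Remedy.**

1. Check that the radula lies on its side with the cutting edges of both limbs exposed. On an overview image, label the active tooth 0, the ascending teeth A1 onward and the descending teeth D1 onward.
2. Take scanning electron close-ups along the full edge of every fully formed tooth you can reach, through to the end of the descending limb. This step matters most. Do not stop after a run of matching teeth, and do not substitute light microscopy, which can miss fine denticles.
3. Log each position as denticulate, smooth or unscorable, together with any damage. Tilt the stage before logging smooth. An obscured, dirty or broken edge is unscorable.
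4. For each limb, give the denticulate count out of the scorable count.

**Interpreting the result.** Even one clearly denticulate tooth shows that the animal makes denticles, which removes the apparent conflict with the label. If smooth teeth are also confirmed, annotate the record "smooth or finely denticulate within one radula" and attach an image of each state with its position. If neither limb has denticles, record "smooth" with your coverage and resolution.

**Before relabelling.** Compare tooth tip shape, other anatomy including the reproductive system, and DNA where available. An edge character that varies within an animal cannot justify a different name alone. Survey several adults before blaming wear, which cannot account for smooth, fully formed teeth that have never been used.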